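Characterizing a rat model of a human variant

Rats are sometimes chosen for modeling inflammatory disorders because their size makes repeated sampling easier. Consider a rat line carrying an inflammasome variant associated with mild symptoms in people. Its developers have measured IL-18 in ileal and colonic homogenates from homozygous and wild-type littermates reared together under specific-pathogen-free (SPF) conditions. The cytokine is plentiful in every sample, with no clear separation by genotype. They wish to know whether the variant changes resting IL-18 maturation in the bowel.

The telling detail is that IL-18 is already plentiful in the wild types. SPF animals carry a rich microbiota, which can induce enough intestinal IL-18 to conceal a modestly overactive inflammasome. Rearing animals together gives them the same high background.

The remedy is to remove that background. Rederive heterozygotes germ-free, intercross them in isolators, and verify sterility by culture and 16S PCR. Compare homozygous and wild-type offspring alongside SPF animals of both genotypes, matched for age and sex. Assay whole ileum and colon in one run, normalized to protein. Within each segment, calculate mutant minus wild type for each housing condition, then test whether the germ-free difference is greater. Increased maturation also requires more cleaved IL-18 on a blot, since some immunoassays count precursor.

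The expectation is that wild-type IL-18 will largely vanish while variant-driven IL-18 remains. This rests on limited mouse evidence, so confirm the fall in wild-type rats directly. A variant that depends on microbial ligands may instead lose its effect, which is one reason the SPF groups stay in the design.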